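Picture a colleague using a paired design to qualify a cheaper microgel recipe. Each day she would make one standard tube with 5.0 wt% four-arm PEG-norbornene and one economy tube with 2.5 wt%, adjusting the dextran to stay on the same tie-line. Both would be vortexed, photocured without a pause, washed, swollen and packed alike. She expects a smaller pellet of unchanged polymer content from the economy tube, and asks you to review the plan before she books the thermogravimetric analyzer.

Sliding along a tie-line is the standard way to change phase amounts while preserving their compositions, but it does not preserve the polymer content of these pellets. After vortexing and immediate curing, that content varies linearly with overall PEG, even when the PEG-rich endpoint stays put. Her standard pellet should be about half again as concentrated as her economy pellet. Pairing the tubes by day will not remove that difference.

She would get more from the instrument time by finding the least PEG that meets her specification. She should add an intermediate recipe near 3.75% and keep the cross-linker, its ratio and the packing unchanged. Each tube should be cured as soon as its own vortexing ends, with equal handling time, since one left standing for long can come out richer in polymer.

For every pellet, she should divide the mass lost around 350–425 °C by the wet mass, then regress those values on overall PEG. The economy recipe to adopt is the lowest PEG concentration on that line that still gives an acceptable polymer content.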